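Read hastily, yeast growth with a catalytically dead kinase says that phosphorylation has nothing to do with the protein interaction being reported. That doesn't follow. The kinase probably also bridges the two partners, which can be enough to trip a sensitive reporter.

My reading on lamins has a similar twist. These proteins assemble into a lining for the nucleus, but a greasy tail keeps even poor assemblers in position. Both tests can apparently be passed in more than one way.

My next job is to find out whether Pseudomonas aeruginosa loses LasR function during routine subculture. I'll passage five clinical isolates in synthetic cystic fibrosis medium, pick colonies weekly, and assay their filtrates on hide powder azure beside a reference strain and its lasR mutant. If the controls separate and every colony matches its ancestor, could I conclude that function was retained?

My test could also have several ways of being passed, and any one might cover for another. Dye release would be my correctly positioned lamin, with LasR-independent proteases as a possible, untested tail. Whatever the explanation, hide can miss lasR mutants in clinical backgrounds despite working on a reference pair. I could undercount losses and wrongly declare the lines stable.

So no, I'll need casein and elastin for that call. I'll run density-matched filtrates on milk agar and Elastin-Congo Red against dilutions of each ancestor's filtrate, expecting mutants to retain roughly a third of the activity or less. Colonies low on both get scored as reduced, whatever hide says, and go for lasR sequencing.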